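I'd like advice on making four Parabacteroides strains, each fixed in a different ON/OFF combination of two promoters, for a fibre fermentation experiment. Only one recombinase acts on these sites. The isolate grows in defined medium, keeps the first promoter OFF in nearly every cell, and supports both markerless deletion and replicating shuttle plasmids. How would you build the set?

A second enzyme undoing the lock is the usual fear, but you have only one. The harder problem is that you want every state of a system that strongly prefers one. Disabling a switch leaves each lineage where it stood, so the preference carries into the products. Your recombinase deletants will probably nearly all have the first promoter OFF, leaving you two strains short.

In Bacteroides, temporarily returning the recombinase on a plasmid can remove such a bias. The reason is uncertain, so treat this as something to test in your genus. Make one confirmed deletant, and introduce the gene with a working promoter on a replicating plasmid. After selective growth, compare orientation PCRs with those of the deletant and wild type. Both orientations of each promoter should be well represented, and if they aren't, passage longer or adjust expression. Then grow several cultures without antibiotic, type the sensitive clones, and keep those that lack the plasmid and hold their orientations through passage.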